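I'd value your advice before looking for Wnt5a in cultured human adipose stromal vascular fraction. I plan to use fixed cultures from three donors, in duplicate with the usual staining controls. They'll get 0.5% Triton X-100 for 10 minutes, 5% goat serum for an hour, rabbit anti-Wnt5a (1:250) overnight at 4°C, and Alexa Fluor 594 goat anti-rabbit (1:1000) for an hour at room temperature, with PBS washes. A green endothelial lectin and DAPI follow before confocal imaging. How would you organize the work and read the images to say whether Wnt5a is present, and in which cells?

I start from the fact that routine immunofluorescence works best on a clean monolayer, whereas this culture mixes stromal cells, endothelium, matrix and perhaps macrophages. Could the secondary stick to those and mimic Wnt5a? With goat serum blocking, a 1:1000 dilution and washes, I expect little binding. Anything bright enough to mislead me would also appear in the usual no-primary control, as would autofluorescence, so that is covered.

Assigning a stain to a cell also assumes that the antigen stays with that cell. Wnt5a is secreted, and endothelial cords can lie over stromal cells. However, producing cells hold Wnt in their endoplasmic reticulum and Golgi, which Triton makes accessible, and confocal sections should separate most overlapping cells. This mainly limits how I interpret surface or extracellular signal.

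I'd go ahead as planned, staining all three donors together with their controls, including nonimmune rabbit IgG and ideally known Wnt5a-positive and negative cells. I'd fix the acquisition settings using those controls, choose fields using lectin and DAPI, and collect sequential-channel z-stacks. I'd call Wnt5a immunoreactivity present where cytoplasmic or perinuclear staining clearly exceeds control levels in both duplicates. Reading individual planes, I'd then report the positive fraction of lectin-positive and lectin-negative cells for each donor. The former are endothelial, particularly when in cords, while the latter are probably mostly stromal but would need another marker to be named more precisely.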